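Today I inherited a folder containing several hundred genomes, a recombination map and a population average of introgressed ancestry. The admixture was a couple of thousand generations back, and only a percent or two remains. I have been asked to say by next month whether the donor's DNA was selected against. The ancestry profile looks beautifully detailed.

My instinct is to work at tract length, perhaps 50 kb. But averaging only reduces sampling noise, and whatever the caller always misses stays missing. Another caller would probably echo this profile only faintly at tens or hundreds of kilobases, and closely only above several megabases. I cannot assume that boundary transfers here, so I need to find it.

Would the errors at least be random? Probably not. Regions that seldom recombine keep long, conspicuous tracts and so look enriched. That opposes the positive ancestry–recombination correlation I expect from purging, and could reverse it under some callers or posterior thresholds.

So I will run additional callers and save posterior averages alongside lenient and stringent calls. Everything goes onto a uniform grid, with recombination logged, and through a maximal overlap Haar transform. Per scale, I will correlate coefficients between maps, then with recombination, using length-weighted chromosomes and jackknife intervals.

I will believe a positive result that persists across versions at reproducible scales, once I have considered gene density. A fine-scale negative gets recorded as a possible artifact.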